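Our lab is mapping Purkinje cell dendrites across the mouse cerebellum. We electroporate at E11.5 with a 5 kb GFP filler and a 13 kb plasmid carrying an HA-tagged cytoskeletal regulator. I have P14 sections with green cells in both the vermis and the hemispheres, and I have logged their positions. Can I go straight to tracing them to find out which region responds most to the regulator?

Stain for HA before you trace, because green cells in some territories may never have received the regulator. During the pulses, short, supercoiled plasmids seem to move deeper into the progenitor zone than long or relaxed ones. In cortex, this leaves early-born, deeper neurons with only the small plasmid and biases the large one toward later-born cells, contrary to a dilution argument. Purkinje cells finish in a monolayer, so the separation becomes regional. Expect GFP-only cells to concentrate in the posterior vermis, where the progenitor zone is thicker. That region could falsely look unresponsive.

1. Calculate the fraction of green cells that are HA-positive in each region of each animal.
2. Rebuild the filler at about 13 kb, since adding more regulator DNA will not equalize mobility.
3. Keep stocks cold, and compare their supercoiled fractions by running them undigested.
4. Inject equimolar amounts, totaling no more than about 4 µg/µL.
5. Repeat the regional counts, and compare dendrites once co-expression is even.

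The mechanism is inferred from labeling patterns, so treat your first new litter as a pilot.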